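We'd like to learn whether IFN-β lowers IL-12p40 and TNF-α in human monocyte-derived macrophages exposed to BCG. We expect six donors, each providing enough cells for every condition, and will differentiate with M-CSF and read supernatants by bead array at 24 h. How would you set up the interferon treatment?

Donor variation is the usual concern, but every donor can serve as their own control. What I notice is that you want one direction of effect from two stimuli whose order is undecided. Prior exposure to a cytokine can leave cells prepared for a microbe, whereas concurrent exposure may chiefly engage their brakes.

In your cultures, adding IFN-β with BCG might give a yes, and adding it the night before a no. Either could be mistaken for the general answer.

In mouse macrophages infected with M. tuberculosis, IFN-β at infection lowers both cytokines, while an 8–12 h pretreatment raises them despite higher IL-10. The evidence is narrow and priming is only a proposed cause, so for human cells and BCG this is a suspicion to test. Choose one dose, perhaps starting at 2 ng/ml, and give it 12, 8, 4, 2 and 0 h before a common BCG addition. Keep washes uniform, harvest together and include IL-10 in the panel. For each donor, plot treated over untreated infected values against lead time. A reversal would appear as ratios consistently below one at short leads and above one at long leads. State your answer separately for each schedule.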